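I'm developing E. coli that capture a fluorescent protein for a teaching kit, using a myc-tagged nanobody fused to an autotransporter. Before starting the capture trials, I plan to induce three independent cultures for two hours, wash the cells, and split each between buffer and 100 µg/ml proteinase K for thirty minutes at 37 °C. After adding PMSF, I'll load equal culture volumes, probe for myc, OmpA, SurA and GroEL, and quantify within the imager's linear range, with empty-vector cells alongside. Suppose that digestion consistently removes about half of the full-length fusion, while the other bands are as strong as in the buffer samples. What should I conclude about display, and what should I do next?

That result would support surface exposure of about half of your full-length fusion. If the outer membrane were generally leaky, proteinase K should clip OmpA's periplasmic domain and attack SurA, while unchanged GroEL argues against substantial lysis or cell loss. Digestion after lysis is also unlikely to explain a selective, repeatable loss with those markers intact.

Too little protease is a poor explanation for the surviving half. Your 100 µg/ml is about 3.5 µM, whereas even a billion cells per millilitre carrying 100,000 copies each would supply under 0.2 µM fusion. The remainder could be awaiting export, misfolded inside, or outside but shielded from cleavage, so half is an estimate of accessibility rather than an exact export efficiency. More digestion would not cleanly separate these possibilities, and you hardly need to. Even 10,000 working nanobodies per cell should make capture visible under a fluorescence microscope.

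The blot cannot tell you how the fusion is distributed, however. Every cell might expose half its copies, or only some cells might display any. In the extreme, if a tenth of the cells made all the fusion and half of those were leaky, you would lose half the myc signal but only 5% of the markers, which you would probably miss. I think that is unlikely, though uneven induction is plausible with some promoters. Nor does cleavage show that the nanobody is folded and able to bind. Capture itself tests both points more directly than another blot would.

Conclude that a substantial share is probably displayed, and proceed to the capture trials with the same construct and induction, keeping empty-vector cells alongside. Look at one washed sample of each under the microscope. Fluorescent outlines on most induced cells, with dark controls, would show the working display your kit needs.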